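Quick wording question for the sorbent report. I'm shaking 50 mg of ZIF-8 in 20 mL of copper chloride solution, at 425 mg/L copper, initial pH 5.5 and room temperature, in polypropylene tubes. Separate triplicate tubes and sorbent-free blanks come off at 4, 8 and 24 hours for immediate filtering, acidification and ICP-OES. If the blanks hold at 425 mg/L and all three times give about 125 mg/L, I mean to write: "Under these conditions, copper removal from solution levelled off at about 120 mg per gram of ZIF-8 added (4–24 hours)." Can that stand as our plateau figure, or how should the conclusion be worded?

Each tube starts with 8.5 mg of copper and would finish with 2.5 mg in solution. The difference, 6.0 mg over 0.050 g, is 120 mg/g, or about 71% removal. Complete depletion would give 170 mg/g, so the plateau is not simply the ceiling imposed by running out of copper.

In molar terms, about 0.094 mmol of copper leaves solution in the presence of 0.22 mmol of framework zinc and 0.44 mmol of linker. There is therefore enough zinc for substantial exchange, and enough basic linker to raise the pH and precipitate copper hydroxychloride. Sorbent-free blanks would not distinguish either process from adsorption. That would matter for a claim about the adsorption capacity of intact ZIF-8, but the sentence claims only removal from solution, which covers all three routes. Expressing it per gram added also keeps the denominator valid if some solid dissolves.

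Blanks holding at 425 mg/L would exclude appreciable wall losses or precipitation from the starting solution alone. Filtering before acidification prevents captured copper from redissolving. Fine particles passing the filter would understate removal, but nothing stated suggests a material contribution. An ICP-OES error of 3% on the residual concentration moves the result by only 1.5 mg/g, comfortably within the word "about".

Agreement at 4, 8 and 24 hours spans a sixfold range of contact time, and separate tubes keep the solid-to-liquid ratio unchanged by sampling. Slower conversion over days, or a different figure at another dose, would not contradict a statement limited to these conditions and this interval.

If the results come out as described, the sentence can confidently stand as written: "Under these conditions, copper removal from solution levelled off at about 120 mg per gram of ZIF-8 added (4–24 hours)."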